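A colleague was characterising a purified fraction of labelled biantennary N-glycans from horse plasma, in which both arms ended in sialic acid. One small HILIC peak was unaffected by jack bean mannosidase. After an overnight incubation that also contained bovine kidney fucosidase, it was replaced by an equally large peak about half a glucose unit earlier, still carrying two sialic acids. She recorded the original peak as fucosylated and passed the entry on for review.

Her assignment is sound. This enzyme pairing can mislead when a minor glycan ends in GlcNAc, because trace glucosaminidase in the kidney preparation may remove that residue and open the arm to mannosidase. Such peaks call for a separate glucosaminidase digest and a mass check. In her fraction, however, sialic acid covers both arms before and after treatment, so neither arm offers the contaminant a starting point. The single small shift with conserved area is the ordinary result of fucose removal. Accept the entry and quantify it from the undigested trace.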